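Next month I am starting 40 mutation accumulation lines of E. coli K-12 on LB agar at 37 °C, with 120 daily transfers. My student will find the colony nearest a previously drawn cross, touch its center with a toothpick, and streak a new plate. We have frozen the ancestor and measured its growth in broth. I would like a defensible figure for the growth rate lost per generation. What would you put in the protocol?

Have your student suspend the whole colony at every transfer and streak from that suspension. Keep the cross for choosing it, but at 24 hours scoop up everything, including the rim, without grazing a neighbor. Vortex in 1 mL of sterile phosphate-buffered saline until the clumps are gone, and plate straight away. Work out beforehand which dilution gives isolated colonies.

Your present plan would apply the same selection 120 times. Cells in the center are starved, and lines continually drawn from there become slower growing and more tolerant of heat and ethanol than lines drawn from the edge. You would overestimate the loss, while switching to the edge would make you underestimate it. Mixing makes a cell's location irrelevant to its chances.

Every few weeks, plate dilutions to find the viable count per colony, N. Divide the final proportional loss in growth rate by 120 × log₂N to get your figure.

When you write it up, acknowledge that faster mutants still multiply disproportionately inside each colony. Sequence the final lines if you also want a mutation rate, because the fitness trajectory alone cannot determine it.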